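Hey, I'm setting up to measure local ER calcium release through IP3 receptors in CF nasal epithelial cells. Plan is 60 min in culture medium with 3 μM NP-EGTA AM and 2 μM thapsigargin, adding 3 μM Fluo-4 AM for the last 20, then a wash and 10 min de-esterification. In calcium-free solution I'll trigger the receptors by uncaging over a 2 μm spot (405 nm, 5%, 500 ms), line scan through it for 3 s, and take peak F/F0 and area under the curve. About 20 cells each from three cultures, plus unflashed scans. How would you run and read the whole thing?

NP-EGTA is caged calcium, so your flash releases the very ion that Fluo-4 reports. That could be workable if ER release added a large, separable signal on top, but an hour in 2 μM thapsigargin will have emptied the ER. SERCA inhibition is effectively irreversible, so the wash won't let it refill. Calcium alone is also a poor trigger for IP3 receptors, which need IP3 bound.

Any rise you see will therefore be essentially calcium from the cage, appearing at the spot during the flash and fading as it diffuses and is buffered. It may be small, since NP-EGTA absorbs weakly at 405 nm. Peak and area would reflect cage loading, photolysis and clearance, and unflashed scans wouldn't reveal the problem.

I'd swap to membrane-permeable caged IP3, starting at about 1 to 2 μM for an hour at room temperature, and leave thapsigargin out of the test group. Keep the Fluo-4 step, allow 20 to 30 minutes for de-esterification, and move to calcium-free solution just before recording so the stores stay full. Record a baseline, then titrate the flash from about 50 to 100 ms until responses stay local. Your 3 s scan should capture the onset, but extend it to 10 s or more for the decay.

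Run flashed cells without cage to check for light artefacts, and use thapsigargin-treated cells as the empty-store control. With caged IP3, their response should disappear. Receptor knockdown or inhibition would further support the assignment.

Then subtract background and measure peak F/F0 and area above baseline over a fixed window, treating the three cultures as your replicates. If you compare CF with non-CF cells, also measure store content with ionomycin in calcium-free solution, because a fuller ER can give a bigger response through unchanged receptors.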